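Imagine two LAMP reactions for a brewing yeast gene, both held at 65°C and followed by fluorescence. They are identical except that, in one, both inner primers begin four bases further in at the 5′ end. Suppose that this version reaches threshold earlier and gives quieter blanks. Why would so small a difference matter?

Those ends are F1c and B1c, which fold back to form the stems that sustain amplification. Removing bases therefore shortens the primers and weakens the stems simultaneously. Reduced primer misfolding and interaction might explain the improvement, as might looser pairing, but neither explanation has been tested.

The improvement itself is established for one plasmid-borne gene at thousands of copies with guanidine, and the best length varies by set. For yeast, compare paired stems of 18, 16, 14 and 12 nt against the originals, and keep the fastest clean pair that detects scarce template equally often.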